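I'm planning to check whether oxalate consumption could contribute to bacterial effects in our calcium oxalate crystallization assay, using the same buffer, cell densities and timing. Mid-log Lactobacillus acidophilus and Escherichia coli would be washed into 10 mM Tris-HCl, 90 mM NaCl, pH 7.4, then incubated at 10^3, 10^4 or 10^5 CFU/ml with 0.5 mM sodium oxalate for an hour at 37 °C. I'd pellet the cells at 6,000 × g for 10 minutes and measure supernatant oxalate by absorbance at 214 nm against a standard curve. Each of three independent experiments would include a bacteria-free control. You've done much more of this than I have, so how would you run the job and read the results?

Let's start with what the bacterial tubes contain that the control lacks. Tris and chloride backgrounds cancel if we make the blank and standards in the same buffer. Material from the cells or broth won't cancel, and because it absorbs at 214 nm, it could hide oxalate loss.

How much could there be? At 10⁵ CFU/ml we have roughly 30 to 100 ng of dry cells per ml. Even complete lysis would add only a few thousandths of an absorbance unit, against roughly a few tenths from oxalate. Broth absorbs strongly, but two or three washes followed by roughly thousandfold dilution should make that negligible too.

Next, could we miss meaningful consumption? We start with 500 nmol of oxalate per ml. Granting the cells a generous 10 mmol per gram per hour, they would remove roughly 0.3 to 1 nmol, or at most about 0.2%. We couldn't resolve that, but it would barely change supersaturation either. A 5% loss would need at least 25 times that rate, from washed cells without nutrients.

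So we can run it as planned, using quartz or suitable UV-transparent vessels and standards spanning 0 to 0.6 mM, including 0.45 and 0.475 mM to show what loss we can resolve. We incubate and spin the bacteria-free control identically, and add a top-density tube of each species without oxalate to confirm the background. We should find about 0.5 mM everywhere, with no trend by species or density. We then report the difference from control as an upper bound on loss, probably a few percent. That supports the conclusion that bulk oxalate consumption doesn't explain the crystallization effects under these conditions, although the strains might still degrade oxalate in denser, longer cultures.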